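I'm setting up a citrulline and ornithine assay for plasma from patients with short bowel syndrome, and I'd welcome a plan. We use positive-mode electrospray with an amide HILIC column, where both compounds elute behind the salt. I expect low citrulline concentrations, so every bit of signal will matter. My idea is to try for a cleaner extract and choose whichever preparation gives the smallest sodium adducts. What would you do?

Add an Oasis MCX cation-exchange cleanup after acetonitrile precipitation, and choose by target signal. Picking the smallest adducts could leave you with the less sensitive preparation. With this cleanup, the sodium cluster drops to under a tenth of its size, whereas [M+2Na−H]⁺ increases for most amino acids eluting behind sodium.

Run a plasma pool both ways, combining the cartridge's flow-through with its eluates. Let m/z 226.95 tell you about sodium removal. Then tabulate absolute [M+H]⁺ and [M+2Na−H]⁺ areas in separate columns. When citrulline and ornithine gain signal, use the cleanup for your patients, bigger adducts included.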